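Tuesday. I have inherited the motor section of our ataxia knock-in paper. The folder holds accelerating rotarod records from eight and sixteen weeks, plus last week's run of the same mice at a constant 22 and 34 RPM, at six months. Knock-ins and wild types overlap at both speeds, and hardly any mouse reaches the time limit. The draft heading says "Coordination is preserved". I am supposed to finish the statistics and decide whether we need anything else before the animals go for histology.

Ordinarily I would fit genotype by speed, find nothing and keep the heading. But that treats time on the rod as pure coordination, when it also measures what a mouse has learned. These mice had two earlier rounds of practice. A clumsy animal that learns well could have caught up completely, even at 34 RPM.

Does it help that the wild types practised just as much? No, because the knock-ins may have gained more from it. The lack of a ceiling doesn't rescue me, and more mice with the same history would carry the same bias.

First I'll write out every animal's motor tests, with ages and trial counts. The accelerating runs go down as training, since I can't assume a couple of months erased them.

What I need most is a test they haven't practised for. I'll ask whether we have untested littermates and, if so, give them the constant speeds before anything else. Otherwise, histology waits while I give this cohort a couple of trials with rapid direction reversals. I'll rerun the familiar protocol in the same week, because a new deficit could simply mean the disease has progressed. Then I'll look at each trial and each sex separately, in case pooling buries something short-lived.

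If the knock-ins struggle only when naive, or only with reversals, compensation is plausible. If they do fine there too, the heading has real support.

I mustn't overclaim. The evidence for this effect is thin, I don't know how long it lasts, and reversals change difficulty along with familiarity. To settle it, I'd randomise the next litters to practice or none, test them at one age and estimate the genotype by experience interaction.

For now, the draft will say: "After earlier accelerating rotarod testing, genotypes did not differ detectably at constant speeds; compensation through practice cannot be excluded."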